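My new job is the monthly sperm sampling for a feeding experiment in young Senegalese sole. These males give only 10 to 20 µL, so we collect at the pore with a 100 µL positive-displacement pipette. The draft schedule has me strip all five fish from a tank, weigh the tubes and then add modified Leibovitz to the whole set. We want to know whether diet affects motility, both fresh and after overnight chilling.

That schedule leaves the first sample waiting through four more fish. Using a pipette will not keep urine out, since it arrives with the milt, and it seems to activate sperm prematurely. I would lose motility and storage life unevenly, blurring any effect of diet. Picking out clean-looking droplets would only waste scarce sperm.

The tip therefore needs to hold extender before it reaches the fish. I will take up 40 µL, four times the lowest yield, and keep it flush with the opening. By winding the volume setting upwards, I can draw each droplet into it, urine included. I should rehearse that movement with water.

I will immediately expel the contents into a microtube, mix gently and measure the total. Subtracting 40 µL gives the milt volume, and I will top up to four parts extender before putting the tube over ice and catching the next male.

Every diet group will get identical handling, storage at 4°C and triplicate readings 30 seconds after seawater activation. For overnight samples, I will report the fraction still motile alongside their motility.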